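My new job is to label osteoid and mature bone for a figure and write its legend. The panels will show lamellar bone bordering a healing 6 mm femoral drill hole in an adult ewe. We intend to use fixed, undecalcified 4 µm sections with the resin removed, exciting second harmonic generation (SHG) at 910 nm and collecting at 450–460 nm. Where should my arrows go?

I am tempted to point "mature bone" at the brightest band, but that could be deep osteoid, sparse fibrils and all. My leading explanation for its giving SHG at all is that its molecules are already ordered. For its beating bone, I have no favorite between mineral weakening the bone signal and a difference in collagen density, orientation or packing, whether original or produced by dehydration.

The arrows need independent evidence, then. I will get backscattered electron images of the actual figure sections, since adjacent cuts would show different structures. Iron in marrow and zinc in mineralized bone, mapped by X-ray fluorescence, can guide alignment. Outer contours would mislead me because high-energy backscatter leaves osteoid out.

On osteoid-covered surfaces I expect about 8 µm of SHG outside the mineral. If the overlay shows such a rim, I will try placing the arrows from the mineral image. The legend will describe SHG as showing ordered collagen, and I will reserve "mature bone" for regions with confirmed mineral.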